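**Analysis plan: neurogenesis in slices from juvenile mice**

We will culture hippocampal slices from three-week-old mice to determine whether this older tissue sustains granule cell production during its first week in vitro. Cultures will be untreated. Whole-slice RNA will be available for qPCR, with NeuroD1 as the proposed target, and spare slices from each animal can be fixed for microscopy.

NeuroD1 will require validation. In slices from week-old mice, it stays flat while production falls roughly tenfold, whereas doublecortin (DCX) declines. This pattern is not established at our age.

We will measure both, plus Hes5, at days 0 (freshly cut) and 7. From each day, separate sister slices will receive 10 μM BrdU for 48 hours, followed by 14 days of culture and BrdU/Prox1 double-positive counts per dentate area. A transcript will be accepted, for direction only, if it follows a clear change in counts. Otherwise, including when counts are flat, counts will remain our endpoint.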